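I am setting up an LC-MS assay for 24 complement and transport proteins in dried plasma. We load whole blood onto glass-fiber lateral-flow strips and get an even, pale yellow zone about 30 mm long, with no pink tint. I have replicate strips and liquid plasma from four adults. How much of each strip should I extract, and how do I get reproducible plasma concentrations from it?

Position matters most. Make two cuts across the strip, 5 mm and 20 mm past the end of the red cells, and extract everything between them.

Even color does not mean even recovery. The band you are leaving out can give nearly twofold more protein per area than the plasma beyond it, for abundant and scarce proteins alike. Recovery also drops by roughly a quarter along the retained piece, which is why a fixed, long piece beats small punches.

The reason for this pattern is unknown, and it may differ with membrane, blood volume or hematocrit. Check yours by slicing three strips each from two or more donors into 5 mm lengths and seeing where raw recovery per area levels off.

For concentrations, divide the amount measured by plasma volume, which is area times a factor calibrated against your liquid samples. Then plot each protein's relative deviation from its replicate mean. Where whole strips run high or low, use corrected response = response × (mean total protein / this strip's total protein). Keep the uncorrected data for real differences between donors.

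Finally, require each target's coefficient of variation to be under 20%, and examine its strip-to-liquid ratio, since excellent overall correlation can conceal individual biases.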